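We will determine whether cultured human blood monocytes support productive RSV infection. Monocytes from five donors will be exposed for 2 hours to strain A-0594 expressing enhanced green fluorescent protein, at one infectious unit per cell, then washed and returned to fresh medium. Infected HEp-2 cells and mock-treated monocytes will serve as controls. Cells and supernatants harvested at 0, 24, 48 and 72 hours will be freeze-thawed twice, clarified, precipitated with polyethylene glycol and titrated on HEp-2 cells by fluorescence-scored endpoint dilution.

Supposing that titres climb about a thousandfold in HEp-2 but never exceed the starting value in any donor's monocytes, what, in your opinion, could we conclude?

RSV is fragile, so freeze-thawing and precipitation will cost some infectivity. However, those losses apply to the starting samples and the HEp-2 cultures too, and the thousandfold rise shows that the procedure readily detects amplification. Harvesting cells with supernatants captures cell-associated virus, 72 hours allows several replication cycles, and five donors make an individual peculiarity unlikely. Titration cannot distinguish failed entry from abortive infection, or exclude a trickle of progeny beneath the residual inoculum, but substantial production would have been evident.

We could reasonably conclude that, under these culture conditions, human blood monocytes do not support productive infection by this strain at any level that gives a net increase in infectious virus.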